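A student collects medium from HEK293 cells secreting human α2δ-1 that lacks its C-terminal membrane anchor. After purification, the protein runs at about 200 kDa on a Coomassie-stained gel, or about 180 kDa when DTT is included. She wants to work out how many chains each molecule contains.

Usually one subtracts the bands and assigns the difference to δ, but this construct can shift that far while mostly uncleaved. Mobility reflects shape and detergent binding as well as mass, so derive the test from what reduction breaks.

For disulphide-linked chains, M(unreduced) − M(reduced) ≈ M(δ), about 11 kDa plus glycans, and the C-terminus leaves. For one chain, the difference is nearly zero and the C-terminus stays.

Therefore, measure both masses by MALDI-TOF and blot both samples for δ. If the fully reduced main species keeps its mass and δ signal, it is one chain.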